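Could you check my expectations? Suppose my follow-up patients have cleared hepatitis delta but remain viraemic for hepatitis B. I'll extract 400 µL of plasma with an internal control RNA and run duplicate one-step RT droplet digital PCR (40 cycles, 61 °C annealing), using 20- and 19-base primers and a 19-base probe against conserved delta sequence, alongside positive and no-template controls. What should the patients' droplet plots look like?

You should expect negative delta plots, with a single low-fluorescence band of droplets resembling the no-template control.

The natural question is whether abundant hepatitis B nucleic acid could produce a signal. Delta borrows its envelope proteins from hepatitis B, but their genomes are unrelated. A positive droplet requires both primers to amplify a product that the probe also recognises, which is very unlikely on hepatitis B sequence with oligonucleotides of these lengths at 61 °C. A falsely blank plot from failed extraction or inhibition would be revealed by the internal control.

The expectation therefore holds. Both duplicates should show no distinct delta-positive cluster, whatever the hepatitis B load. The internal control should give its usual positive population, and the delta positive control should show well-separated positive and negative droplets. An occasional stray droplet can occur in any negative well and should be judged against your limit of blank. With those controls behaving, report the samples as HDV RNA not detected.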